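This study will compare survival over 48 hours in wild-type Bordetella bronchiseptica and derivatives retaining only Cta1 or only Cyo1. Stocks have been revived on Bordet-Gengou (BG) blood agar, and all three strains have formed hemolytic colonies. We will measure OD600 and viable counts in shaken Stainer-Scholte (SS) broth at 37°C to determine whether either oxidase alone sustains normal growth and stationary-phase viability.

The primary analysis will use cultures passaged once on SS agar containing the broth's supplement, with all strains treated alike. Direct BG inocula would misclassify the Cta1-only strain, which fails by that route but grows nearly normally after SS agar. Three single-colony starters per strain will be diluted to an OD600 of 0.1, and survival will be judged from counts because turbidity masks death. Since evidence for the passage is only qualitative, we will also compare equally dense inocula from both agars. Only failure from both will be scored as inability to grow.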